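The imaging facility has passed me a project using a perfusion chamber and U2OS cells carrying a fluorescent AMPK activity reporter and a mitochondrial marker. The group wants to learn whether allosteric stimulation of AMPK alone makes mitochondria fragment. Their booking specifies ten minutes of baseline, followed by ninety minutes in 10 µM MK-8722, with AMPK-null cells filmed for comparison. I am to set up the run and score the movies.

The reporter will tell me that AMPK is active, but it cannot tell me why. At the booked concentration, MK-8722 can inhibit respiration, so the kinase may be answering to AMP as well as to the drug. Fragmentation could then reflect stressed mitochondria. Even a blank result in the null cells would leave this open, as either input needs AMPK. The concentration in the reservoir matters more than any microscope setting.

1. I will expose separate coverslips to concentrations spanning 0.1 to 10 µM for ninety minutes in the actual imaging medium. DMSO will define baseline, and phenformin will represent energy stress. Enzyme potency values are too assay-dependent to replace this.

2. I will lyse matching samples and probe phospho-ACC, phospho-raptor and phospho-Thr172. My working concentration will be the lowest that gives robust ACC and raptor signals with little change at Thr172. If Thr172 keeps climbing after the substrates level off, I will take that as a warning.

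3. Should blotting be unavailable, I will perfuse 1 µM. Mixing 5 µL of 10 mM stock with 45 µL DMSO, then bringing that to 50 mL with medium, gives this at 0.1% DMSO. Unmeasured binding to serum is no reason to return to 10 µM.

4. Because protection from phosphatases can also lift Thr172, I want independent evidence. Ideally I will film cells expressing wild-type γ1 beside cells expressing AMP-insensitive R299G, where direct effects should hold and AMP-driven ones fade. Otherwise I will measure respiration, or calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). ATP buffering can mask a mild deficit, and cells staying attached proves little.

5. I will score fragmentation against vehicle at the selected concentration. The window is known for only a handful of cell types, so I will recheck it if the group changes medium or asks for overnight movies.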